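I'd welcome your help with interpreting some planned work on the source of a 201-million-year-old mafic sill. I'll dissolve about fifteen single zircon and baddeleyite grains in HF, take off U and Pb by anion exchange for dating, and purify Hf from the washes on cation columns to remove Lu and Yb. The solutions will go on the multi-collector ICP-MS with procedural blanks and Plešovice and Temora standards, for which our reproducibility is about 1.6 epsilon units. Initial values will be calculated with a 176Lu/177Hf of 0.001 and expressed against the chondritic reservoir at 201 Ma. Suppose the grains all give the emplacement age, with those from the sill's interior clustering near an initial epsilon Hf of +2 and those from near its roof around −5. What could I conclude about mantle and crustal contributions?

Let's follow a grain through and ask what could fake a seven-unit gap. HF dissolves inclusions too, but their Hf, like that from clean acids, beakers and resin, is tiny beside the grain's roughly one percent. The anion column passes rare earths into our washes, and the cation column removes them while leaving Zr with the Hf. Residual Yb or Zr could bias the measurement, but similarly processed standards, especially Yb-rich Temora, should expose an error this large.

What about assuming Lu/Hf? Over 201 million years, a ratio of 0.001 adds about 0.000004 to 176Hf/177Hf, or 0.13 epsilon units. If the true ratio is near zero or three times higher, we err by under 0.3 units, well inside our 1.6.

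So we can treat the contrast as real, and the emplacement ages argue against inherited grains. The roof magma most likely acquired unradiogenic Hf from older crust, through local assimilation of wall rock or its melt. The interior's +2 fits a mantle-derived magma with less contamination, but lies well below depleted mantle, at roughly +15. Hf alone cannot tell us whether that reflects enriched mantle or earlier crustal input, and we would need end-member compositions and Hf concentrations to calculate proportions.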